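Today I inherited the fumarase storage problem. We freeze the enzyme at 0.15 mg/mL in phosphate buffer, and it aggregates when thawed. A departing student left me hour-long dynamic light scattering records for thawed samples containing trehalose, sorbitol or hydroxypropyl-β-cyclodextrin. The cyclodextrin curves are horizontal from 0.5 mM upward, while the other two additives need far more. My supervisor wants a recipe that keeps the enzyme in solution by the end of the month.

What do those horizontal curves tell me? Recording began after thawing, and the largest particles supply most of the light. The cyclodextrin might have saved the enzyme, or it might have left nearly all of it in clumps that no longer grow. The dose won't settle this, since submillimolar amounts help some proteins and nobody has established why results differ. For now, recovery is unknown.

First I need a wider series. I'll freeze all three additives from 0.1 mM upward, reaching about 100 mM for cyclodextrin and a few hundred for sorbitol and trehalose, with additive-free and never-frozen controls. If I include polysorbate 80, it stays around 0.2–0.8 mM.

Next comes the measurement that decides the recipe. I'll thaw, centrifuge, and read each supernatant's protein absorbance, A, against its own buffer blank. With A₀ from never-frozen enzyme, the precipitated fraction is 1 − A/A₀. I'll book the ultracentrifuge, since our benchtop machine may remove less. I want the dose where loss reaches zero, even if it is far above 0.5 mM. Sorbitol could yet come first.

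The kinetics remain useful as a growth screen. I'll fit initial rates to v/v₀ = 1/[1 + (L/L₅₀)^h], where v₀ is the rate without additive, L the dose and h the steepness. L₅₀ only halves the rate, so I won't quote it as protective, especially if it is submillimolar.

I'll also reopen the radii at the first time point. Particles sitting near a micron would mean the damage was already done. Number-weighted distributions could falsely reassure me, because small particles dominate them even after heavy precipitation.

Then I'll check what survives. Sedimentation velocity will distinguish native tetramer from other small associates. Calorimetry or circular dichroism will test folding, with a missing melting transition indicating lost folded protein. Concentrated cyclodextrin can itself destabilize a protein, so this matters.

Activity needs its own assay, and I'll redetermine the dose if the protein or stress changes.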